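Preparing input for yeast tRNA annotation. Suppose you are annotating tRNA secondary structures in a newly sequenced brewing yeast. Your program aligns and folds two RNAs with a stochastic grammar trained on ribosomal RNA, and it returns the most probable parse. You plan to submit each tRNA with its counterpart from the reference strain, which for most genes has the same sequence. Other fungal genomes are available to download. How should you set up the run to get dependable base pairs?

Problem: A counterpart with the same sequence amounts to aligning the tRNA to itself, and this kind of grammar then predicts too many base pairs.

Symptoms: Expect about a fifth more pairs than the parent single-sequence grammar gives, with no net gain in correct ones. Positive predictive value (PPV), the fraction of predicted pairs that are right, drops by roughly 10 percentage points. Sensitivity, the fraction of true pairs recovered, barely moves, so merely confirming that the expected stems are present will miss the fault.

Remedy:

1. Search the other fungal genomes for homologs of each tRNA, and calculate their percent identity to it.
2. Select a partner at 55–80% identity. Sensitivity and PPV should both rise by about 20 points over folding alone.
3. If every hit exceeds 90%, search more distant species, since such close partners improve sensitivity slightly at best.
4. Fold the two sequences together, and keep the structure assigned to your strain's tRNA.
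5. Where the search yields only identical copies, annotate that tRNA with the single-sequence grammar.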